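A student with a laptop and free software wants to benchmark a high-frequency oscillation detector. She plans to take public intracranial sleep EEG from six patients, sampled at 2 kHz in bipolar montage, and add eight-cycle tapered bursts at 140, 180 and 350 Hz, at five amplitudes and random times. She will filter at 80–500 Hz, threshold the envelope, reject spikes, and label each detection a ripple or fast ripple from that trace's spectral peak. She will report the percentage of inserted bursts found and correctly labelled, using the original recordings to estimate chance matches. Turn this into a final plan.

Sampling at 2 kHz comfortably represents all three frequencies, and each lies well inside the passband. Eight-cycle bursts have broad spectra, but 180 and 350 Hz are far enough from the usual 250 Hz boundary that this alone should rarely change a label. Native oscillations could coincide with insertions and inflate sensitivity, although applying the same matching times to the original recordings already accounts for that. Bursts discarded because they land on spikes represent a real cost of the detector and belong in the result.

A more plausible risk comes from the falling spectrum of background EEG. After filtering, the remaining background is strongest just above 80 Hz, which can create a spectral peak unrelated to the inserted event. A 350 Hz burst lasts only about 23 milliseconds, so in a long analysis window it could be detected correctly yet labelled a ripple. This is much less likely when the spectrum covers only the detection, since a burst strong enough to cross a threshold set on the whole 80–500 Hz band should usually dominate that brief interval. Some errors may remain near threshold, and their frequency is hard to predict, but measuring them is the purpose of the benchmark. They do not justify redesigning the detector beforehand.

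The study should go ahead with the proposed recordings, bursts and chance estimate, with each spectrum calculated over the detected event's own duration. For each frequency and amplitude, the percentage found should be reported separately from the percentage of those correctly labelled, so that a missed fast ripple can be distinguished from a misnamed one. The resulting curves will describe how well the detector recovers idealised bursts against real sleep background in these six patients.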